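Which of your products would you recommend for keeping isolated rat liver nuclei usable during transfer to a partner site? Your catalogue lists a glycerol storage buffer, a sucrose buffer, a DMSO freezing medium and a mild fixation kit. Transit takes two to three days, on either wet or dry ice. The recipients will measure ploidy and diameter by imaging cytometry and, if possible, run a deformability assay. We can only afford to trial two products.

I'd trial the glycerol storage buffer on dry ice and the mild fixation kit on wet ice. Glycerol gives you the best chance of getting all three measurements, though diameter and stiffness may not match fresh values, while fixation is a dependable backup for ploidy and diameter. Fixed nuclei are stiffened, so they cannot be used for deformability.

For the glycerol sample, resuspend at roughly 5 to 10 million nuclei per mL, freeze in single-use aliquots and pack enough dry ice for five days. The recipients should thaw on ice, dilute gradually into assay buffer and spin at about 500 g for five minutes. Allow about 30 minutes in fresh buffer before measuring. Nuclei frozen in concentrated glycerol can stay shrunken even after dilution, which may also make them stiffer, so compare only samples stored and handled identically. The effect on rat liver nuclei in this buffer is uncertain, so record fresh diameters before shipping.

Fix the other portion straight after isolation, following the kit instructions, then wash and ship at 2 to 8 °C. Use a separate box so that the dry ice cannot freeze it. Adding 0.5 to 1% BSA after washing reduces clumping. Ask the recipients to exclude doublets using the images, since rat liver has many true tetraploid nuclei that look like diploid pairs by DNA content alone.

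The sucrose buffer is better suited to overnight transfers, because unfixed liver nuclei are vulnerable to their own nucleases and proteases over several days on wet ice. The DMSO medium would be my reserve if glycerol performs poorly, as such media are generally designed for whole cells.

Before sending valuable samples, split one preparation, hold both portions under shipping conditions for three days and compare recovery, diameter and DNA peak width with the fresh values. Use the same measurement buffer at both sites, because magnesium and salt levels change nuclear size. If the thawed nuclei stay small, take diameter from the fixed portion, provided it matches the fresh value. If deformability does not survive freezing, ship fixed nuclei for cytometry and isolate fresh ones at the partner site for mechanics.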